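Three rinses to clear salt from a soil's heavy fraction can take some of its carbon down the drain, I read today. Organic matter probably dissolves as salinity falls and pH rises. Because the loss varies among soils, their apparent differences partly reflect the rinsing.

My other reading concerned defatting tissue extracts. Ceramides partly follow the fat into discarded hexane, especially when the methanol layer holds more water, whereas phospholipids remain. In each method, a routine separation decides unevenly what gets measured.

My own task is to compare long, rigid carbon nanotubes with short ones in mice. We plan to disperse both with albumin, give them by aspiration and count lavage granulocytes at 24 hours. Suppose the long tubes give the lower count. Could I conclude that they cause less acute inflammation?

I too would be analysing one side of a separation, so a low value could mean either less target or poorer recovery. The lung I throw away is my rinse water or hexane layer. If long tubes keep granulocytes in the tissue, I would underrate them. I could claim only that fewer cells were recovered.

For long mineral fibres, lavage can understate inflammation enough to flip a ranking, possibly through congestion. For my nanotubes that is only a suspicion, and sections should settle it. I'll add mice to every group for histology at the same dose and hour, fix their lungs without lavage, and score all lobes under code. If the long tubes are lower on both measures, I'll rank them milder. If their lesions are severe, I'll present both results and leave the ranking open.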